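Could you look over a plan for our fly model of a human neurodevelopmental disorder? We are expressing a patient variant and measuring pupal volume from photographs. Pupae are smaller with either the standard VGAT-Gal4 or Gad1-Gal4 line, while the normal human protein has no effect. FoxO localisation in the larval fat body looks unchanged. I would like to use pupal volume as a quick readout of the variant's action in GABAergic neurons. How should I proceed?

First check whether your drivers shrink pupae through different cells. Their larval patterns differ and are only partly GABA-positive, and VGAT-Gal4 alone includes the growth-controlling insulin-producing cells. Unchanged FoxO cannot clear those cells.

Stain larval reporter brains for Ilp2 and GABA, and express the variant with Ilp2-Gal4. Then repeat the VGAT-Gal4 cross with and without Ilp2-LexA plus LexAop-Gal80, including matched controls. This application is unproven, so verify that the variant disappears from Ilp2-positive cells. Restored volume implicates them. Meanwhile, describe your Gad1-Gal4 assay as reporting on Gad1-Gal4-expressing cells.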